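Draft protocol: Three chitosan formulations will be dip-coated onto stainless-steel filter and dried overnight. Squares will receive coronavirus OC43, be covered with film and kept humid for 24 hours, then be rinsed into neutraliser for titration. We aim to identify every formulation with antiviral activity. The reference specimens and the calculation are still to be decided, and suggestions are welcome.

Comments: The tempting choice is to subtract the untreated starting material, which assumes that it contributes nothing. When it produces the same signal as the treatment, the answer comes out too small or negative. Weathering studies suffer from this: unweathered crushed rock, probably made reactive by grinding, can release more into an extractant than the weathered samples do.

Bare filter would be your fresh rock, and could make you discard all three formulations wrongly. Over a wet day it can lower recoverable OC43 by about 4.5 log more than plastic. Please add these steps.

1. Recover some bare squares immediately for a starting titre.
2. Incubate bare squares and at least three sterile plastic dishes exactly like the coated ones.
3. Using log titres, report start minus plastic as decay, plastic minus bare as steel activity, and bare minus coated as the standard reduction.
4. If steel is active, retest with 75 µL dried in the cabinet for about three hours, confirming that bare squares match plastic before rejecting any formulation.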